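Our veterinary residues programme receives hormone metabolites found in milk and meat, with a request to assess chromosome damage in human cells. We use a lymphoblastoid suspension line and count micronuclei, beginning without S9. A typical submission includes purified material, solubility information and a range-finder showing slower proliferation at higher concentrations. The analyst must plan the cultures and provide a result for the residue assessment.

The customary plan ends treatment at about 24 hours and trusts a negative if toxicity was adequate and recovery followed. That plan can miss oestradiol, because time in clean medium does not replace continued exposure.

1. Add a 48-hour treatment beside the 4-hour and 23-hour treatments, with controls for each. Slowed cells may need the second day to divide while exposed.
2. Titrate each arm to about 50% relative population doubling (100 × treated doublings/control doublings), using cultures without cytochalasin B. Toxicity can climb sharply with duration.
3. Hold densities under one million cells/mL, noting dilutions, so that controls keep growing.
4. Wash, then culture for 23 hours with 4.5 µg/mL cytochalasin B to identify cells that divide.
5. Accept a negative only when every arm is valid and negative. A significant, concentration-related rise above historical limits at acceptable toxicity counts in any arm.
6. Explain the nonstandard duration in your report. Evidence beyond oestradiol is lacking, so compare the arms and check negatives for arrest by flow cytometry at washout.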